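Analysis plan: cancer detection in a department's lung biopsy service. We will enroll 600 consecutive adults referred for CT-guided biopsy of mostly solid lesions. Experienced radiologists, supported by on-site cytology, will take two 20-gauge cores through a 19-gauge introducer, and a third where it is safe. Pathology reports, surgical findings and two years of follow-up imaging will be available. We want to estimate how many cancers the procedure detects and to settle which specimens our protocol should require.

Add a cell block from a post-core aspirate in every stable patient, and define a positive biopsy as malignancy in any specimen. Cores leave about 10% of these cancers undiagnosed. A block alone leaves about 30%, but the affected patients differ in part, so together they leave about 5%.

1. After coring, remove the gun, attach a syringe (10 mL will serve) and aspirate before withdrawing the introducer. Fix material for the block in 10% formalin.
2. Do this regardless of core quality. About a third of the cancers gained have benign-reading cores.
3. Where infection is possible, reserve sterile, unfixed aspirate for tuberculosis PCR and mycobacterial/fungal culture, in volumes agreed with both laboratories, and stain the cores for organisms.
4. Have the two routine cores, the third core and the block reported separately.
5. Follow every negative biopsy to a final diagnosis, and resample suspicious lesions without waiting for follow-up to end.
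6. Let N be all confirmed cancers, M those missed by the routine cores, and R those among M that the block detects. Report core sensitivity as (N − M)/N, sensitivity with the block as (N − M + R)/N, and recovery as R/M, each with a confidence interval.
7. Among patients with both added samples, count the misses recovered by the block only, the third core only, both and neither.

Why should the less sensitive specimen find additional cancers? Our best guess is that it picks up tumor cells when the cores are sparse or off the mark. Would a third core do the same? It might, or suction might reach cells that cutting cannot, and step 7 addresses this. Precision depends on M, and each hundred biopsies will supply only a handful of misses, so similar counts will not by themselves establish equivalence.

The protocol will require cores plus a block unless follow-up convincingly shows that our cores rarely miss or that the third core recovers as many cancers.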